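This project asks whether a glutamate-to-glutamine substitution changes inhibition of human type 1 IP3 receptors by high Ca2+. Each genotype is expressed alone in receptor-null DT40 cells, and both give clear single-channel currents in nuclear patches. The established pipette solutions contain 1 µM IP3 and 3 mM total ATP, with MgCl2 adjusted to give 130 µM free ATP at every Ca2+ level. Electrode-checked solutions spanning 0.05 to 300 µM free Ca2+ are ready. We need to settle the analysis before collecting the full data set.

Use the established solutions and compare the two Ca2+ response curves in the ordinary way. An inhibition defect can be hidden when free ATP saturates the receptor, as it does with millimolar ATP and no magnesium. Here magnesium binds most of the nucleotide, leaving 130 µM free, close to the type 1 EC50 of about 150 µM. The recipe therefore needs no change.

1. Record both genotypes at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Alternate genotypes within each day, using the same solution batches, voltage and temperature.
2. Find the range over which wild-type activity falls and allocate most replicates there. Extend the series if the decline is incomplete.
3. Exclude patches with unstable seals or uncertain channel counts, applying these rules blind to genotype. Detect openings with a half-amplitude threshold and calculate open probability (Po) as open time divided by total time for each single-channel patch.
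4. Fit the rising and falling limbs separately using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Here A1 and A2 are the plateaus, K is the half-maximal concentration and p is the slope. Report genotype differences with confidence intervals, treating patches as the replicates.
5. Verify that the mutant remains closed when IP3 is omitted, and confirm any genotype difference at 10 µM IP3.
6. Compare agonist sensitivity, spontaneous puffs and puff decay in intact cells with matched receptor expression.

Greater mutant Po along the falling limb, with an unchanged rising limb, will be reported as a selective weakening of inhibition. Changes in both limbs will be reported as a broader gating effect. If the curves overlap with narrow intervals, we will conclude that the substitution has no appreciable effect on Ca2+ inhibition under these conditions.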